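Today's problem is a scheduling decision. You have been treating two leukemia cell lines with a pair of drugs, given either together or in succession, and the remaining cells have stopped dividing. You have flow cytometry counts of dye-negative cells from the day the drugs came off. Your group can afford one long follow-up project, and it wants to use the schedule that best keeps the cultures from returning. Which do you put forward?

You are being asked about future division, and your cytometer measured membranes. An arrested cell can exclude dye long after it has lost the capacity to multiply. Meanwhile, a few capable cells, lost in the background of your plot, can restore an entire culture. If you choose the schedule with the lowest count, you may choose the one that relapses most often. Equal counts do not establish a tie, either.

So, before committing, set up independent cultures for every line and schedule, with single-drug controls. Wash them, feed them, and look each week. On a day you fixed beforehand, divide the number that have regrown by the number you started, and calculate a binomial interval. Make sure that controls return and that positives survive passage.

Now favor the schedule with the lower regrown fraction, judging each line separately. With only three or four cultures per condition, your intervals will be wide, so add cultures if the choice is unclear. Keep the negatives too, because some may simply be late.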